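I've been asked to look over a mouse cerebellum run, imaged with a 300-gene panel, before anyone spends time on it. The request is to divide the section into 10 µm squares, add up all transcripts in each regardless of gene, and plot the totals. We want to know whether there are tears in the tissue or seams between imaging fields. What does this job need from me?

Keep the 10 µm squares. I would reconsider that width if I were seeking cell types by independent component analysis, since grids this fine can give many one-gene components in targeted mouse brain data. But I am only plotting totals, so there are no multigene signatures to lose, and 40 µm squares would blur narrow defects. I'll overlay the field boundaries to identify seams and compare irregular gaps with the nuclear stain to identify tears. Then I'll send back the 10 µm map as requested.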